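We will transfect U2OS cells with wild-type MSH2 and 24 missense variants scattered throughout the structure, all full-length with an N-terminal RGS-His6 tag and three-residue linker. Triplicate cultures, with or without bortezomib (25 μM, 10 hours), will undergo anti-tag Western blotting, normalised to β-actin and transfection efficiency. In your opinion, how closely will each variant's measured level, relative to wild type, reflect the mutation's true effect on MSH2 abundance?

The natural reading is that each variant's normalised signal, relative to wild type, reports how much the mutation changes MSH2 abundance. Detecting the tag excludes endogenous MSH2 and prevents substitutions from altering the antibody's epitope.

This could fail if the tag itself destabilised the variants or promoted their degradation. However, wild type carries the same tag, so any general effect divides out. Distortion would require the tag to interact with particular mutations. It is only about a dozen residues, including the linker, at the end of a protein of over 900, and the substitutions are scattered throughout the structure. Such an interaction is unlikely for any given variant and implausible across the panel.

The straightforward reading holds. Untreated levels should closely track each mutation's effect on abundance, within the precision of triplicate Westerns, so twofold or larger reductions should be clear while differences of roughly 10–20% may not be. Where bortezomib raises a depleted variant towards the treated wild-type level, the loss can reasonably be attributed to increased proteasomal degradation.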